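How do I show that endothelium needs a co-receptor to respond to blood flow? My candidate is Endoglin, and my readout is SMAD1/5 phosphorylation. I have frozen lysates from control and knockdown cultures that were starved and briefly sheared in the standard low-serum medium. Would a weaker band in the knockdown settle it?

It would not, because starvation strips away the BMP9 and BMP10 that blood supplies, making a ligand-capturing co-receptor seem indispensable. Repeat the experiment without starvation in 20% serum, with static controls in the same medium. Compare knockdown against control after both 30 minutes and 24 hours of shear. Expect the early deficit seen in 0.2% serum to disappear, and the adapted knockdown cells to have extra pSMAD1/5. This pattern comes from HUVEC culture and is unconfirmed in vessels. Claim a physiological requirement only if your own cells still show a deficit with plentiful ligand.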